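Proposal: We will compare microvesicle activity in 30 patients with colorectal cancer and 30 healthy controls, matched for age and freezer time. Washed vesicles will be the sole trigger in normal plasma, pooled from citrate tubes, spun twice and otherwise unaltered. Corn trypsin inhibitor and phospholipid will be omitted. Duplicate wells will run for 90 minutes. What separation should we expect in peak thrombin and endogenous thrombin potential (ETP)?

Review: Unequal storage often undermines such comparisons, but your matching deals with it. My concern is that a faint stimulus must work against a medium with its natural restraints intact. Under those conditions the least active samples respond slowly, and any calculation that needs a completed response fails selectively at the bottom of the range.

The restraint in this plasma is tissue factor pathway inhibitor (TFPI), and your controls will probably suffer most. Expect many of their curves, perhaps most, not to return to baseline. Those will yield no ETP, and their peaks will be overestimated for want of the alpha-2-macroglobulin correction. Discarding them leaves only the most active controls. Either way, a true excess in patients would tend to look smaller. Lag times won't rescue you, since beyond 20 minutes duplicate variation can approach 40%.

The omissions are correct, but weak vesicles also require TFPI blockade. Please specify a 15-minute incubation of thawed plasma at 37°C with inhibitory anti-human TFPI antibodies, starting at 100 µg/mL and titrating against weak samples and blanks. Calibrator wells need the same plasma. Because nothing will suppress contact activation, draw the pool into tubes chosen to minimise it, such as Sarstedt Monovette 0.106 M, discarding the first. Make flat treated blanks and finished control curves the conditions for starting on patient samples.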